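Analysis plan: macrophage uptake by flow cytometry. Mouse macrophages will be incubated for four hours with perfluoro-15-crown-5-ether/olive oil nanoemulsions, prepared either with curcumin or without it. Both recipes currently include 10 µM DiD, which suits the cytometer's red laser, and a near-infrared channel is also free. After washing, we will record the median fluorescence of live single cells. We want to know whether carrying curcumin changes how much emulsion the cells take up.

Measure the brightness of both emulsions before comparing any cells, and try DiR in place of DiD. Curcumin can dim DiD in shared droplets even though their absorption peaks lie over 200 nm apart, so equal uptake could look like reduced uptake. The close homologue DiR appears essentially unaffected. The evidence is limited and the mechanism unknown, so we will check our own preparations.

1. For each dye, prepare independent batches with and without curcumin, keeping oil, cosolvent and processing identical.
2. Resuspend, then read triplicates on a plate reader at fixed gain, neat and in twofold water dilutions to 1:16. Use 644/665 nm for DiD and 750/780 nm for DiR.
3. Calculate R = (loaded − blank)/(drug-free − blank) at every dilution. We expect R below 1 for DiD.
4. Adopt a dye whose R equals 1 within batch variation. If neither qualifies, calibrate each formulation separately.

Because relative brightness may change inside cells, we will confirm any apparent uptake difference by fluorine NMR of cell pellets.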